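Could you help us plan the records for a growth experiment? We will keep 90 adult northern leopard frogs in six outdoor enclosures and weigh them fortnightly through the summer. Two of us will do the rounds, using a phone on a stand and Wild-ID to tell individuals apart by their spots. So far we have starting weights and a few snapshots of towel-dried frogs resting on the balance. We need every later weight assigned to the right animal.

Weigh first, then take the identification picture in water, and redo your reference pictures that way. Wild-ID matches local patches of light and dark, so glints and shadows beside skin ridges can compete with real spots. Towelling leaves those shadows, whereas submersion removes most of them. Resting frogs also hide their leg spots, and swimming frogs never keep one pose.

Set the phone level above an unpatterned basin, under an umbrella, with its flash disabled. Add enough clean, amphibian-safe water to cover a frog, changing it when dirty or bubbly. Rinse each animal separately. Your partner should immerse it briefly by the ankles, back uppermost, and guide the legs gently rearwards, stopping short of straight and avoiding any twist. Keep fingers off the spots and shoot once the ripples die. Crop to include body and legs, always facing the same way.

I cannot promise the accuracy for your species and software outdoors. Rephotograph known individuals on another day, search against all 90 and use their ranks to decide how many candidates to inspect.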